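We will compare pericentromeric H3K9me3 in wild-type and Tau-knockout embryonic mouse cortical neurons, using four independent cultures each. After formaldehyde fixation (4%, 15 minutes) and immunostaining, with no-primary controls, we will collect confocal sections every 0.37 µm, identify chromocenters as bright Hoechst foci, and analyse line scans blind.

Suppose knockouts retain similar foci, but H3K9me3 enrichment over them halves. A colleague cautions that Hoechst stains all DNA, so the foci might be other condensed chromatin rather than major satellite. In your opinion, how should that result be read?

Let's draw a mouse nucleus and ask what makes a Hoechst spot bright. The dye does stain all DNA, but it prefers AT-rich sequence. Mouse major satellite is AT-rich, runs to megabases per chromosome, and clusters into compact chromocenters. Sequence and packing therefore both make it the dominant bright structure, including in cortical neurons.

Now we can size up the colleague's concern. The inactive X or other condensed patches might occasionally be picked, but to halve the average enrichment, roughly half the knockout foci would have to be unenriched impostors, with no equivalent contamination in wild type. They would also have to resemble normal chromocenters in number, size and brightness. With similar foci in both genotypes, that is very unlikely. Selecting on Hoechst also helps us, because it locates the compartment independently of the mark being measured. Sections every 0.37 µm sample these roughly micron-sized objects adequately.

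We should also consider what goes into the word enrichment. If we divide focal signal by surrounding nucleoplasmic signal, the ratio can fall because the foci lose H3K9me3 or because the surroundings gain it. Either changes how concentrated the mark is at chromocenters, but they suggest different mechanisms. We can separate them in the existing images by comparing background-subtracted focal, nucleoplasmic and whole-nucleus intensities, provided acquisition settings match and the peaks are unsaturated.

So we should read the result as a real reduction, by about half, in pericentromeric H3K9me3 enrichment in Tau-knockout neurons, with chromocenter clustering grossly preserved. Major satellite FISH is optional confirmation and is not needed for that conclusion. Whether total H3K9me3 falls, satellite transcription rises or Tau acts directly at these sites remains a separate question.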